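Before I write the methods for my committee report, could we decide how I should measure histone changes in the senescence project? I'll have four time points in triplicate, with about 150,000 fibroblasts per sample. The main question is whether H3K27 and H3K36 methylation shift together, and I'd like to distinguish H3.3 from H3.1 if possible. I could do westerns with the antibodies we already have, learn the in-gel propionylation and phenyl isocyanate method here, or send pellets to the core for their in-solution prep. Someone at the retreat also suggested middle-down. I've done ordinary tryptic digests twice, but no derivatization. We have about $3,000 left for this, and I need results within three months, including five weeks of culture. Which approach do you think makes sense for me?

I'd send pellets to the core. Their bottom-up prep keeps K27 and K36 on one peptide, which also differs between H3.3 and H3.1/H3.2 (those two are indistinguishable here). Westerns can't show that marks share a molecule, middle-down is unnecessary, and learning derivatization would eat your remaining time.

This week, confirm that they accept 150,000 cells, resolve K27/K36 isomers, and can deliver twelve analyzed samples within a month for under about $200 each. Send a spare pellet as a pilot while the cultures grow. If input is marginal, pool extra wells, and if cost is, drop a time point before a replicate.

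Snap-freeze washed, counted pellets and submit them together. For your report, write "bottom-up LC-MS/MS of derivatized histones, with relative quantification of combinatorial K27/K36 methylation on H3.1/H3.2 and H3.3."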